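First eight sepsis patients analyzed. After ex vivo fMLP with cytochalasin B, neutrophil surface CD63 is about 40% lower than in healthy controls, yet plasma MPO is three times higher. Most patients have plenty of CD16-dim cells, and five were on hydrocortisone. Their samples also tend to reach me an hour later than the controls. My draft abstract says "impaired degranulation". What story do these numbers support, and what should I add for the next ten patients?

Your numbers best fit neutrophils that have been activated in vivo and respond less to restimulation, but they don't yet establish an intrinsic degranulation defect. I'd write: "Neutrophils from patients with sepsis showed lower surface CD63 after ex vivo stimulation, alongside elevated plasma MPO, consistent with prior activation or altered neutrophil composition."

Immaturity is the main competing explanation. CD16-dim cells are often immature and can respond weakly to fMLP, although activation and apoptosis also lower CD16. Higher MPO could reflect more neutrophils, cell death or NET release. The extra hour could both blunt responses and raise MPO in the tube, and hydrocortisone may contribute, though it also marks the sicker patients.

Before recruiting, reanalyze your files for CD63 within the CD16-bright and CD16-dim gates, bearing in mind that stimulation sheds CD16. A deficit in the bright cells argues against immaturity alone. Plot unstimulated and stimulated values separately, since a raised baseline supports prior activation, and plot MPO against the clinical neutrophil count.

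For the next ten, matching the handling matters most. Hold controls for the same delay, and test three or four healthy samples at zero, one and two hours to estimate its effect on your existing data. Spin EDTA plasma within about 30 minutes in both groups, and record heparin treatment, which releases vessel-bound MPO. Add CD10 for maturity, plus CD66b, CD11b and CD62L for baseline activation.

The most informative new assay is MPO in both supernatant and lysate from equal numbers of purified neutrophils. Low total content with normal percentage release suggests depleted stores, whereas normal content with low release would justify "impaired degranulation". Include 1 µM ionomycin, since a preserved response points toward fMLP receptor or proximal signaling changes.

Record SOFA score and steroid timing, and sample before hydrocortisone where possible. Show steroid-treated patients with different symbols, because eighteen patients won't support much statistical adjustment.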